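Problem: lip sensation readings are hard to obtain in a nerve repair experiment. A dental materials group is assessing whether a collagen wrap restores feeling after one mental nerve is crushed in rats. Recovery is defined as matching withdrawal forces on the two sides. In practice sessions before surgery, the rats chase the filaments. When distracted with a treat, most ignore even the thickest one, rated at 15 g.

**Likely cause.** The kit ends too low. Healthy rats that are eating commonly need about 16–32 g before they withdraw, so normal and numb lips will look alike.

**Fix.** Keep the treat, but make feeding consistent. Over about 12 days, teach each rat to rise on its hind legs and eat steadily from your fingers, removing the food whenever it grabs. Add 26, 33 and 40 g filaments. Begin at 8 g, moving lighter after a sharp flinch and heavier otherwise. Confirm that three preoperative baselines lie within range, and flag later failures to respond at 40 g, since their true thresholds are unknown.

**Change the recovery criterion too.** The unoperated side's threshold can rise after nerve surgery, sometimes to about twice its starting value. It could then match a lip that is still numb, or make a recovered lip appear hypersensitive. Judge each side against its preoperative value and against sham animals, under identical fasting and rewards.

**Caution.** The evidence for this rise is limited and concerns constriction. Follow the unoperated side over time to see whether it happens after crush.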